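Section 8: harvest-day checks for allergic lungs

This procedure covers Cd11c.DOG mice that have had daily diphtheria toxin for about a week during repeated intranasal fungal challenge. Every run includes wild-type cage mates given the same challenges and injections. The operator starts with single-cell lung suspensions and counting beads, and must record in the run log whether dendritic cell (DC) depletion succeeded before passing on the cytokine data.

Resolve the DC subsets before scoring any run. Inflammatory DCs can accumulate beyond control levels and replace the missing conventional DCs (cDCs) numerically, leaving MHCII+CD11c+ and CD11b+ totals undiminished in a successful experiment.

1. Gate XCR1+ cDC1s, CD11b+ CD26-high cDC2s and CD11b+ CD26-low CD64+ inflammatory DCs, because these move in different directions. Use combined markers to exclude macrophages, as CD64 alone also removes inflammatory DCs.
2. Place the Mgl2+ cDC2 gate using challenged cage mates, since inflammatory DCs can be Mgl2-dim.
3. Log 1 − (transgenic mean / cage-mate mean) for absolute cDC1 and Mgl2+ cDC2 counts. These figures decide the outcome.
4. Reconcile each parent gate's change with its subsets, including unassigned cells, to reveal gains that cover losses.
5. Investigate dosing if cDC1s, plasmacytoid DCs and alveolar macrophages remain, because all three should decline.

This pattern rests on limited evidence from a single lung model. Repeat step 4 before expecting it with single doses, resting tissue or other drivers. Mgl2-directed depletion, for example, can lower total DCs.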